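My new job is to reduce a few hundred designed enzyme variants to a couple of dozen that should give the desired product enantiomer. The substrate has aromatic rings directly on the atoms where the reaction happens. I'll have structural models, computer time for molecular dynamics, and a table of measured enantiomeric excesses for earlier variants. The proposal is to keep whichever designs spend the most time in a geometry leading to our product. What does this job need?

It needs evidence that those geometries predict the product. The proposal amounts to counting near-attack conformations, which gives the wrong enantiomer about half the time for limonene epoxide hydrolase variants with cis-stilbene oxide. More sampling doesn't cure that. I can't assume my system behaves the same way, but rings on the reacting atoms are reason to worry.

So I'll begin with the table. I need variants of both preferences, simulated exactly as the designs would be. The counts must identify both kinds and do better than naming the commoner product every time. If nearly all my references lean one way, a useless predictor could look accurate.

Should counting fail, I could try DFT on active-site clusters for a handful of designs, taking the lower of the two competing transition states as the predicted route. There is little evidence for that, all from highly selective enzymes, so it must face my references too. I'd take only the direction from it and measure the excess.

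The reference runs go first, and no design gets cut on counts unless they pass.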